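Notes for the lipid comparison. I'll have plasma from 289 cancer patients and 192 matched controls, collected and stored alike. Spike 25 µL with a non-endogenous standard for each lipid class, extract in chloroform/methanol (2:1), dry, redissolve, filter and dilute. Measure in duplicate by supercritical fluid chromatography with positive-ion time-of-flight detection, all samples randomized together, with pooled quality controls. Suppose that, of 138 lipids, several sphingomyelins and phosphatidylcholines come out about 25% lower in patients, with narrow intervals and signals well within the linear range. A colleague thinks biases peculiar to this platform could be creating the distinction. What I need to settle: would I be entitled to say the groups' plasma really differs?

The test for your colleague's concern is whether the platform could treat patient plasma differently from control plasma. Unequal ionisation efficiencies, extraction losses and imperfect response factors can all make absolute concentrations wrong, but a factor applied to the same lipid in both groups cancels in their ratio. Drift and batch effects are spread across the groups by your randomization, and the pooled controls will show how large they are.

The strongest candidate for a bias that follows diagnosis is a matrix effect, since patient plasma might contain something that suppresses ionisation or reduces recovery. However, your standards go in before extraction, and in the usual class-separating form of this chromatography they elute with or very near the lipids they correct. To create your result, the matrix would have to depress the endogenous species by a quarter relative to their own class standard, consistently across hundreds of diluted extracts and in two classes. Small residual effects are plausible, but one that large is unlikely. Comparing raw standard signals between groups would be an easy way to show your colleague.

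Overlapping isotope peaks or isomers could also affect which species a signal represents. That may limit how precisely you name a lipid, so use sum compositions unless you have fragmentation evidence. An overlapping lipid that differs between groups would still be a real difference in the plasma.

So yes, you would be entitled to say that the groups' plasma differs, with these sphingomyelins and phosphatidylcholines about 25% lower in patients. A second platform would be useful for confirming identities or transferring absolute concentrations, but this claim does not require one. Whether the difference comes from the cancer itself or from accompanying changes in diet, treatment or lipoprotein levels is a separate question.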